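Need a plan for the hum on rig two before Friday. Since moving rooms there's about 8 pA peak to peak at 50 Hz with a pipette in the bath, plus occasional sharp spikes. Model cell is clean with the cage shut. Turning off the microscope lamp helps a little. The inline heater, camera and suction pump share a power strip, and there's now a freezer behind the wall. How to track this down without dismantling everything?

My best bet is that the perfusion or suction line is carrying hum into the cage, with the inline heater as first suspect. The clean model cell largely clears the amplifier and headstage. The spikes probably have a separate source.

Allow an afternoon, with a pipette in the bath and a live power spectrum, changing one thing at a time:

- Check the bath with the cage shut, as for the model cell. Rechloride or replace the reference electrode and dry any salt spills.
- Unplug the heater, camera, pump and lamp in turn, since switching off can leave supplies live. If it's the heater, ground its casing or shield to the rig's common point.
- Stop the flow and lift out each line in turn. If the hum drops, add a drip chamber to the inflow or isolate the waste bottle, and shorten or shield the tubing.
- Ground the cage, microscope and manipulators once each to the amplifier's signal ground, leaving safety earths intact. Move the lamp supply outside the cage and the pump to another outlet.
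- Record for half an hour, noting compressor starts and suction gurgles. Spikes matching the freezer call for a different mains circuit, while those matching gurgles need the suction tip adjusted.

If hum remains, move a grounded foil sheet around the chamber, wall side first, and fix shielding wherever it helps.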